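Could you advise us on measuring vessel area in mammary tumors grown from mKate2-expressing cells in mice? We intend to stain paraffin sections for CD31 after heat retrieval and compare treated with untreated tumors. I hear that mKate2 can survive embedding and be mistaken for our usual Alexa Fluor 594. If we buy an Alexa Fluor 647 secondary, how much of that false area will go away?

A quick measurement with 594 would score any surviving bright tumor cells as vessels, so a loss of tumor cells could pass for a loss of blood supply. The excess equals the reporter area above threshold minus its overlap with real CD31 staining.

Moving to 647 removes all of that excess provided the reporter stays below threshold in the new channel. It is the first dye to try, but your controls must supply the answer for your microscope. Survival is established for virally expressed mKate2 in mouse airway lining, which is reason to check heat-retrieved tumors too.

Take tumors with and without mKate2 from each treatment group through your whole protocol, keeping the retrieval and omitting the antibodies. Image them with your intended exposure, threshold and identical display settings. Area appearing only in the mKate2 tumors is the remaining reporter contribution. Area in both kinds points to autofluorescence that needs attention, and two blank results mean the channel is usable.

Buy the 647 secondary, set its threshold against these sections, and keep CD31 out of Texas Red.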